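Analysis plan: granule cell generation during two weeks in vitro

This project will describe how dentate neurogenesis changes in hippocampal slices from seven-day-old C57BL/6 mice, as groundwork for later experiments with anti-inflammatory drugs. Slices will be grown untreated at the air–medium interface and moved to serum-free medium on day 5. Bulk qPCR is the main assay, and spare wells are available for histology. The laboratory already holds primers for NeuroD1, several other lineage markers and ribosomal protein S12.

Outcomes. DCX will be the primary transcript and Hes5 the secondary one, because both decline along with neurogenesis in untreated slices. NeuroD1 will not be used to judge neurogenesis. Despite its specificity in the intact brain, its bulk signal can stay around baseline throughout this period while the generation of granule cells shrinks roughly tenfold. Glial growth cannot be counted on to dilute that signal.

Sampling. We will take baseline tissue at slicing and further samples on days 1, 3, 7 and 15. Each sample will combine four to six slices. No recovery period will precede the baseline, as much of the change comes in the first three days.

Calculation. We will check S12 for stability and define ΔCt as target Ct minus S12 Ct. Results will be given as percentage of baseline, 100 × 2^−(ΔCt − mean day 0 ΔCt). We anticipate approximately half of baseline for both targets on day 3, and 20–30% at later times. These expectations have a narrow evidence base and need confirming in our hands. Because the transcripts underestimate the loss of new neurons, we will not derive production rates from them.

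Validation. Separate sets of sister slices will receive BrdU on days 0–2 or 7–9 and will be fixed 14 days after labeling ends. We will count cells positive for both BrdU and Prox1 per unit of dentate area. Any transcript that holds steady while these counts decrease will be rejected.

Alternative explanations. Freshly dissected, age-matched hippocampi will show how much change is ordinary development. Activated caspase-3 staining will assess progenitor death.

Later drug work. Markers will be validated afresh for every compound, since a drug can lower or preserve DCX without a matching change in other measures of young neurons. Any claim of rescue will require counts of newly born cells.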